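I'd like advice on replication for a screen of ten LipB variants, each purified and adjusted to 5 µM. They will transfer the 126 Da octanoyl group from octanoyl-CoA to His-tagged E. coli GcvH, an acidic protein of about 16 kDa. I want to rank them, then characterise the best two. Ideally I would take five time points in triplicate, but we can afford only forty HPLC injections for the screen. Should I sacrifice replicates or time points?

Unequal enzyme amounts are the usual concern in a ranking, but you are matching the concentrations already.

Your dilemma comes from supposing that a very small addition to a small acidic protein can be seen only on an expensive instrument. Proteins in this class bind detergent poorly, so their behaviour in denaturing gels can't be worked out from mass, and a cheap separation may be rejected without ever being tried.

Here that would squeeze 150 samples into forty injections. Without replicates you could mistake noise for a difference, and with endpoints alone, fast and moderate variants could both look complete.

You probably needn't sacrifice either. On ordinary 12% SDS-PAGE, octanoyl-GcvH travels visibly further than apo-GcvH. That is an empirical finding about this protein, and it remains unexplained. Keep the triplicates, place four points in the first half hour and one at two hours, and quench straight into SDS loading buffer. Once mixed apo and endpoint samples resolve cleanly, run everything with apo and no-enzyme controls. The shift is established only as a qualitative readout, so calibrate with known mixtures before taking lower / (upper + lower) as the fraction modified. Spend the injections on selected duplicate aliquots quenched in 0.1% trifluoroacetic acid, which should agree with the gels. Save kinetic constants for later HPLC work, and rank the variants by how quickly the lower band accumulates.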